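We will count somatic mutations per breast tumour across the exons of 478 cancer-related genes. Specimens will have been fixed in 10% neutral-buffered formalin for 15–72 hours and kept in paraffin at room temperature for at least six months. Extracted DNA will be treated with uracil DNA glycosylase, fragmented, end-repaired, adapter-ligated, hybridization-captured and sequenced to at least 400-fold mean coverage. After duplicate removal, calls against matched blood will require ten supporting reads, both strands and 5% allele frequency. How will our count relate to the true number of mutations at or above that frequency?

If I imagine this count proving wrong despite good coverage and clean blood, I need an error confined to fixed tissue that looks like a well-supported variant. Cytosine deamination is the familiar candidate, but glycosylase removes uracil. Deaminated methylcytosine escapes, although it should seldom reach 5% and ten reads in a reasonably complex library.

So I work back to end repair. DNA recovered from stored paraffin blocks is fragmented and partly single-stranded. Those strands can fold back at short inverted repeats or anneal to similar sequences elsewhere. The polymerase then extends them, making chimeras that align as substitutions or small indels, often near read ends.

Would my filters stop these? There is no uracil to remove. The sequence dictates where mispairing occurs, so independent molecules acquire the same change and survive duplicate removal. The product is double-stranded before ligation and can be read in both orientations. Intact blood DNA forms few such products, and a repeat library could reproduce them.

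Only a few susceptible sites need to reach 5% to matter, because a breast tumour typically has roughly a handful of real mutations in a panel this size. With so much sequence surveyed, I think that is likely.

I therefore expect an overcount, possibly severalfold in degraded blocks, outweighing the true variants missed near the threshold. Before counting, I would filter for mutations clustered at fixed read positions or explained by local inverted repeats or distant homology. I would measure the remaining excess using identically fixed normal tissue or paired frozen tumour.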